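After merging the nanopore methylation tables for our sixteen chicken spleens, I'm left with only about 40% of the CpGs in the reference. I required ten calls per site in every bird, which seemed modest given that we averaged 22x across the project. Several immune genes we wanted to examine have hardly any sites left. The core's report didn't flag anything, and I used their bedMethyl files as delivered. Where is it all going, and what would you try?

My best bet is that the filter is removing most of them, because requiring ten calls in all sixteen birds is much stricter than it sounds. If each bird independently passes at 94% of sites, only about 37% survive in everyone. A 22x average also hides weaker libraries, and valid calls run below read depth because low-confidence calls are discarded.

First, though, check whether the strands were combined. If the bedMethyl files have plus and minus rows one base apart, you are filtering at roughly 11x per strand. Sum the modified and valid counts for each pair, or rerun modkit pileup with --cpg, --combine-strands and your reference. Separate strands would usually leave far less than 40%, but this takes seconds to exclude.

Next, calculate the fraction of CpGs passing in each bird, by chromosome. If one or two birds account for most of the loss, top up their sequencing or allow them to be missing. Losses on Z and W point to sex, since females have one Z and males have no W, so filter those separately. Losses shared across birds suggest mapping or assembly trouble, which is plausible for the MHC on chromosome 16, duplicated immune receptor families and the smallest microchromosomes.

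Open a few missing genes in IGV, asking the core for BAMs if necessary. Reads with low mapping quality suggest ambiguous placement, and a more complete assembly may help if yours is old. Good coverage with missing calls in particular birds suggests SNPs that destroy the CpG.

If well-covered sites fail in most birds, check the Nfail column. Low-confidence calls can cluster in CpG islands and GC-rich sequence, though the extent in chicken is uncertain. Count sites that reach ten only when failed calls are included, inside and outside islands. If there are many, extra depth may help little, so try a looser confidence threshold and check a few recovered sites by bisulfite.

I would remerge with an outer join, keeping sites with at least five calls in twelve birds and adequate representation in each experimental group. Leave missing values as missing, and analyse counts with something like DSS, which accounts for depth. For genes that remain sparse, pool counts across each promoter or 1 kb window before filtering, provided the reads map confidently.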